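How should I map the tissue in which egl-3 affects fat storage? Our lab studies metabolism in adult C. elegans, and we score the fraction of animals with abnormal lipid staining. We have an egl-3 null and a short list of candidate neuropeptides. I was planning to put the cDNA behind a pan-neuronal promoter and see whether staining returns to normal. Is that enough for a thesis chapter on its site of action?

That would show that neurons can supply the enzyme, but leave open where it is normally needed. Convertases sometimes rescue from tissues without detectable substrate, possibly by secretion, and intestine can rival neurons in insulin-dependent dauer formation. That evidence is slim, and labs studying other traits see rescue confined to particular neurons. The difference is unexplained, so test your own phenotype, especially with steps 3 and 7.

1. If the defect is weak, remove a redundant ligand. Losing a convertase may eliminate opposing signals that cancel out.

2. Map enzyme and substrates separately, preferably using reporters in their genomic context. EGL-3 occurs in intestine as well as neurons.

3. Express it in the peptide-producing cells, its other native tissues, and muscle, which normally lacks it. Any of these could rescue, so use non-transgenic siblings as negative controls.

4. Compute rescue as (M − T)/(M − B). M is the abnormal fraction in the enzyme mutant, T in transgenics, and B in the matching background with intact egl-3. Compare expression levels before ranking lines.

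5. Verify promoter specificity with a cell-bound component, such as a receptor whose site of action is known.

6. If a distant tissue rescues, delete the candidate peptides and see whether rescue is lost. Blot tagged substrate from rescued worms beside enzyme-null and uncleavable controls. For disulfide-linked peptides, run reducing and non-reducing gels, because a terminal tag on a reducing gel can miss a failed distal cut. Extracellular cleavage remains an inference, and overexpression or other substrates could contribute.

7. Remove endogenous egl-3 from each candidate tissue, stain again, and repeat the rescue at single copy. Build the chapter's claim about normal requirement on these results.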